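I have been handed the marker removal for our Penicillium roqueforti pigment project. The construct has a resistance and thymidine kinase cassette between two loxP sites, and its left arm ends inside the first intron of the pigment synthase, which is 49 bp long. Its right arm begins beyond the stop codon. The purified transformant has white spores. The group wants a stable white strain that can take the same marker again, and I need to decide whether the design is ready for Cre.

The short intron makes me pause. A leftover loxP site in an intron that small can weaken a gene even when its splice signals survive. That matters when excision is supposed to bring the phenotype back, and for such a job I would insert about 7 bp upstream of the start codon. Reports on this are mixed, so I would also check the excisants against wild type.

Here, though, the right arm starts past the stop codon. Integration has already removed everything from the first intron to the end of the coding sequence. This is a permanent deletion, and there is no gene function left for the scar to harm. I have no reason to move anything.

I will go ahead with the existing strain. I will treat protoplasts with Cre, include a sample without enzyme, and select on fluorodeoxyuridine. Then I will use two flanking primers and one cassette primer to find colonies carrying only the excised deletion allele. After purifying them, I will confirm that they remain white and are sensitive to the antibiotic again.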